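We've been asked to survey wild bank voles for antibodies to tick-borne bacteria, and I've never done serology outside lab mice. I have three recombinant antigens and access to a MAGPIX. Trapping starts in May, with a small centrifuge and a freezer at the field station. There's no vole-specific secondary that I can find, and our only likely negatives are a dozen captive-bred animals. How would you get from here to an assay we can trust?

I'd build a three-antigen bead assay and solve detection first. Couple serum-derived vole IgG to beads, or coat ELISA wells with diluted vole serum, and compare biotinylated protein A/G, protein G and polyclonal anti-mouse and anti-hamster IgG, followed by streptavidin-PE. Avoid cross-adsorbed antibodies, since you need the cross-reactivity.

Couple each antigen at about 5 µg per million beads. Add a bead carrying an irrelevant protein with the same tag and expression host, because wild animals often have antibodies to E. coli contaminants. Titrate sera from 1:50 to 1:800, expecting to use around 1:100. Complement can mask weak bead signals, so also try a few positives and negatives heated at 56°C for 30 minutes before dilution. This may not help in voles, so adopt it only if separation improves, and then heat all sera, including those that set the cutoff.

Start looking for positives now. Ask vole researchers for archived sera from infected animals, or get approval to immunize a few captive voles after prebleeding them. Immune mouse serum only proves the beads work.

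Your dozen captives will probably give too low a cutoff, because wild voles have higher background. Use them provisionally, then fit a mixture model to the log field signals, allowing an indeterminate zone. Check 20 to 30 sera across the range by immunoblot or immunofluorescence, and report exposure at genus level unless you've excluded cross-reactions.

In the field, spin blood the same day, freeze two aliquots and record weight, as juveniles may carry maternal antibody. Save clots and ear biopsies for PCR, which can supply naturally infected positives. Frozen sera will wait if validation runs past May.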